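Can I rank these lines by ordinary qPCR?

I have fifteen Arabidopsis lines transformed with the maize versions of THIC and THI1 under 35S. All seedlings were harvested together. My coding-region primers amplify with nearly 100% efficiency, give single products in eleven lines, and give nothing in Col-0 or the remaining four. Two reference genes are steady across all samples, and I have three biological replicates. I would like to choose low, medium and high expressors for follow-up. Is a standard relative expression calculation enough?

Yes, the standard calculation suits your experiment.

Coding-region assays cause trouble when Arabidopsis is given additional copies of its own THIC and THI1. The primers then amplify native and transgenic RNA together, and an apparent drop in native expression can leave the sum looking normal in a thiamin-rich plant. Your inserts come from maize, and your primers produce nothing from Col-0. Whatever the Arabidopsis genes are doing, they do not contribute to your readings.

You can proceed as follows.

1. Check that your no-template and no-reverse-transcriptase controls are clean. The latter matter because contaminating T-DNA can give the same product as cDNA.
2. Average the technical replicates. For each biological sample and each target, calculate ΔCq by subtracting the mean Cq of the two reference genes from the target Cq.
3. Choose a line with weak but reproducible expression of both inserts as your calibrator. Col-0 remains the negative control, since you cannot calculate a fold change over an absent signal.
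4. Calculate ΔΔCq = sample ΔCq − mean calibrator ΔCq. With efficiencies as good as yours, relative expression is 2^(−ΔΔCq). Work out means and uncertainty across biological replicates on the Cq scale before converting.
5. Rank the eleven positive lines separately for each gene, because a line can express one insert strongly and the other weakly. Choose low, medium and high representatives whose differences clearly exceed the replicate scatter, preferably with more than one independent line per class.
6. Record the other four as having no detectable transgene expression, and leave them out of the series. Their reference genes amplified normally, so failed cDNA synthesis is not the explanation.

There is no need to redesign the primers or add an assay for the native transcripts to obtain this ranking. If your follow-up concerns vitamin content, measure thiamin and its phosphates in the selected lines, since an expressing line does not always accumulate much.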